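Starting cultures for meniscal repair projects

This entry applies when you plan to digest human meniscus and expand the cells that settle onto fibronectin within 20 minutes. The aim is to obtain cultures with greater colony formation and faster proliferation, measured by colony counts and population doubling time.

1. Confirm the tissue. In nasal septum, about half the cells attach without a detectable early growth advantage. Yours is meniscus, where selection can improve growth.
2. Plate fresh digest on fibronectin for 20 minutes at 37 °C to capture rapidly adhering cells.
3. Rinse gently to remove unbound cells, then add growth medium.
4. Check colony counts and doubling time against an unsorted dish when first setting up, because gains vary between labs.
5. Go ahead and expand the attached cells as usual.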